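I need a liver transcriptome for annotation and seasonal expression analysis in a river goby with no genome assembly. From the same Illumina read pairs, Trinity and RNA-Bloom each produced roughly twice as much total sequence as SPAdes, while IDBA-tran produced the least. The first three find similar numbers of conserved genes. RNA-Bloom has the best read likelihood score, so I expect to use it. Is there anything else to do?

Twice the sequence for about the same number of conserved genes suggests redundancy. RSEM-EVAL, the usual likelihood score, mainly follows completeness and can rank duplicated or misassembled contigs highly in spite of its penalty for size. TransRate leans toward correctness and compactness, even at the expense of contiguity, so it might order your assemblies almost backwards. Results elsewhere are mixed, and you should find out by running both on one read set after removing contigs shorter than 200 bases.

Then split the BUSCO results into single-copy, duplicated, fragmented and missing, and note TransRate's proportion of uncovered bases. Duplication near a third, when another candidate shows a few percent, is a warning, though isoforms and paralogs contribute. Also count fish proteins that a single contig covers almost completely.

If SPAdes recovers about as many intact genes with less redundancy, use it. If only the large assemblies are complete enough, cluster them and evaluate again, confirming that duplicates fall and complete genes survive. Useful clustering can worsen RSEM-EVAL. Finally, examine contigs hitting unrelated proteins for chimeras, and give both scores alongside your reasoning.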